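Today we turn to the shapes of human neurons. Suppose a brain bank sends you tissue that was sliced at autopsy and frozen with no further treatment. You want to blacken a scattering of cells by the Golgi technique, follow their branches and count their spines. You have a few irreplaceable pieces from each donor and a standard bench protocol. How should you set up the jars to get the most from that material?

Put them in ice water, and keep them there for thirty days. Your protocol will suggest room temperature or 37 °C to hurry diffusion along. But freezing only paused this tissue's self-digestion. Warm it, and many cells probably fall apart before the reagents get in. On the bench, expect something like three quarters of your potential stained neurons to be missing. At body temperature, expect hardly any spines.

So chill your Golgi-Cox mixture first. It contains mercuric chloride, potassium dichromate and potassium chromate, each at 1%. Let the tissue soften just enough to cut three-millimetre slices, and drop them in. Seal the jar, exclude light and keep adding ice. Give it new cold solution on days 1, 8, 15, 22 and 28.

Resist stopping halfway. The cell bodies will be there, but fine branches and spines take longer.

You will give up some distal dendrite. If you need that reach, try a warmer neighbouring piece too. The evidence is modest and chiefly cerebellar, and no benefit is established for fresh or already fixed brain.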